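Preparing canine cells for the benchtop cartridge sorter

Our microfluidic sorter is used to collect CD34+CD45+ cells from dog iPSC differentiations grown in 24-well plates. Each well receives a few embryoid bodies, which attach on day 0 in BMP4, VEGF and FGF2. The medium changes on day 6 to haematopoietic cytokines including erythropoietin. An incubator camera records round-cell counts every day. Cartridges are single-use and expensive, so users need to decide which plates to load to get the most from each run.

Load day 7 cultures, with day 6 as the fallback, and do not wait for the camera count to peak. The target cells appear with the first detaching round cells and can be absent by day 9. Counts go on climbing for more than a week afterwards, as the wells fill with erythroid cells. A gentler sorter cannot recover a population that has already gone.

1. Label plates with attachment as day 0 and aggregation as day −1. A one-day counting error matters in a window this short.

2. Before spending a cartridge, stain spare wells on the analyser every day from day 5 to day 9. The expected window rests on one protocol and apparently one line, so it needs local confirmation. Remap it if you omit erythropoietin, use stroma or drive definitive haematopoiesis.

3. Multiply viable cells per well by the double-positive fraction, separately for supernatant and adherent cells. This shows where and when the target is most plentiful, which the camera cannot do.

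4. Set up additional wells if that yield is low. Further days in culture will mostly add unwanted cells.

5. For a single run without a pilot, stagger plates to reach days 6, 7 and 8 together, and stain a little of each before loading. Use the camera to spot the first round cells, because harvest usually falls about a day later.

6. Keep suspended cells during the day 6 change, since progenitors are emerging before the new cytokines have had time to act. Unless your pilot disagrees, combine them at harvest with the gently dissociated layer. Neither precaution has been formally optimised.

7. Strain out clumps and collect live singlets positive for both markers. Single-marker gates admit endothelial-like or more mature blood cells.

8. Culture an aliquot in methylcellulose for 14 days to check function. Expect chiefly small erythroid colonies, with some macrophage and mixed ones, and record the product as primitive-like progenitors.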